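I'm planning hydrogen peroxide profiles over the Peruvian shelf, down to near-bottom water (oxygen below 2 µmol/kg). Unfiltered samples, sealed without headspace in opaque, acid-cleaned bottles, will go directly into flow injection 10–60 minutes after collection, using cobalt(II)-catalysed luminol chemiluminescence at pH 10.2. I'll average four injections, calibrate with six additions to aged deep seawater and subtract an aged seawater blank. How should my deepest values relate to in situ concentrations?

Luminol at pH 10.2 also responds to iron(II), which oxidises rapidly on meeting the aerated alkaline reagent and generates radicals that produce light. That matters only if enough iron(II) reaches the instrument. Peruvian shelf sediments can supply roughly tens of nanomolar or more to oxygen-depleted bottom water, where peroxide is probably a few nanomolar at most.

In warm, aerated seawater, iron(II) disappears within minutes. In your cool, sealed samples with oxygen below 2 µmol/kg, it should last many hours, so most will survive your 10–60 minute wait. Aged seawater has lost its iron(II), so neither the blank nor the calibration corrects for it, and all four injections will share the bias.

Run paired aliquots with and without catalase, kept free of air, and take the difference as peroxide. Alternatively, mask iron(II) with ferrozine, checking the response with iron and peroxide spikes. As planned, your deepest values will probably overestimate in situ peroxide, possibly many times over, and may show a false maximum near the seabed.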